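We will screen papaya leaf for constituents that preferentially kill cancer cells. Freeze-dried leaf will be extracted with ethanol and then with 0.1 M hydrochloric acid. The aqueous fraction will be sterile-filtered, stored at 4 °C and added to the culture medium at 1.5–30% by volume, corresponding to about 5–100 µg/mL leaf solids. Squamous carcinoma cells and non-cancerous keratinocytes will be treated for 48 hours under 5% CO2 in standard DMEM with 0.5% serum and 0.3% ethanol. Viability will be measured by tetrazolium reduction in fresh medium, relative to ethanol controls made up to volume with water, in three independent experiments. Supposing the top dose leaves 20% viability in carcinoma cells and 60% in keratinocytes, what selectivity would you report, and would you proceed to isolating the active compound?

Let's start with what a viability screen assumes: the test material is a small, roughly neutral addition that leaves the medium intact. Ours is 0.1 M hydrochloric acid, with no neutralization step, and it contains only about 0.33 mg/mL solids, far too little to buffer it.

Can the medium cope? Standard DMEM has 44 mM bicarbonate. At 30% extract, we dilute that to about 31 mM and add 30 mM acid, consuming nearly all of it. Under 5% CO2, we would expect a pH of roughly 6, against about 7.5 in the water control. At 15% extract we are still near 7.4, so the acid alone would produce a steep, convincing dose response at the top of the range.

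Two days near pH 6 in low serum can kill or arrest cells, and different lines can easily differ enough to give 20% versus 60%. Reading tetrazolium in fresh medium removes direct interference but cannot undo that injury.

We would therefore report no selectivity attributable to the leaf, and hold off on isolation. The threefold viability difference most likely reflects acid tolerance. We should neutralize the extract or remove the acid, confirm medium pH after equilibration, and repeat against an identically processed, salt-matched blank. Only a persisting difference in IC50 would justify fractionation.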